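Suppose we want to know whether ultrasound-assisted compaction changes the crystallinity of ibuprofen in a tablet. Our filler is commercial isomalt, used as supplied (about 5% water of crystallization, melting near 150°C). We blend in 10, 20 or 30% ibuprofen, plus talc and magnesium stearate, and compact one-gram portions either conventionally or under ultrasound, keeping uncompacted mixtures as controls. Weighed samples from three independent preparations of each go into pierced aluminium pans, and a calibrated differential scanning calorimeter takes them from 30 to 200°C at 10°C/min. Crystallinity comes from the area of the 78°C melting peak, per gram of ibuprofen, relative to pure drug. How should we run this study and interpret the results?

The calculation needs the heat absorbed around 78°C to belong to ibuprofen, so compare it with what the filler absorbs. Ibuprofen melts with roughly 125 J/g, giving about 12, 25 and 38 J per gram of your blends. The isomalt contributes about 35–45 mg of water per gram. Releasing and evaporating that takes roughly 2,500 J per gram of water, or 90–110 J per gram of blend, about two to nine times the drug signal.

The 150°C melting point offers no protection, because the hydrate loses water much earlier. In a pierced pan, expect a broad endotherm somewhere across roughly 60–120°C, overlapping the drug peak. At 10% loading, misassigning just 2–3% of that heat shifts apparent crystallinity by about 20 percentage points. Your controls will not cancel this, since compaction changes how quickly water escapes, and ultrasonic heating may remove some beforehand. A treatment difference could appear with no change in the drug.

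Magnesium stearate can also interact with ibuprofen and depress its melting peak. At around 1% lubricant, I would expect a smaller effect, mainly at the lowest loading, which blends with and without it will reveal.

I would therefore not run this with isomalt as supplied. Dry it before adding the drug, confirm water removal by Karl Fischer titration or thermogravimetry, store it dry, and check that drug-free blends given each treatment have a flat baseline through the melting region. Avoid oven-drying finished tablets, which could melt or recrystallise the ibuprofen. Calibrate with physical mixtures, assay actual drug content and measure at a fixed time after compaction. A lower enthalpy in ultrasound compacts would then support reduced crystallinity, ideally confirmed by powder X-ray diffraction. If the hydrated filler is essential to the formulation, make diffraction the primary measurement, because the raw DSC areas will not give reliable crystallinities.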